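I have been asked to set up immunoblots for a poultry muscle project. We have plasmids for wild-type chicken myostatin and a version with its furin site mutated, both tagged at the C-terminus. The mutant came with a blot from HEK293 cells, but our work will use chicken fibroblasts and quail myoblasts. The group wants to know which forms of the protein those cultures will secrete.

Normally I would predict precursor alone from the HEK293 blot, but that assumes our bird cells have the same proteases. Human GDF15 R193A resists cleavage in SW480 yet yields mature-sized protein in Caco-2, perhaps through an untested motif at residues 209–212. That is only one case, so myostatin needs its own check.

First I will scan the whole precursor, mature domain included, for two arginines separated by two residues. I will size each candidate fragment at 0.11 kDa per residue, plus tag and glycans, and check that it keeps the tag.

The deciding experiment is empty vector, wild type and mutant in both avian hosts, beside a line where the mutant works. I will run reduced conditioned medium, since lysates can hide processing. Within each host, I will compare mature/(mature + precursor) between constructs, remembering that precursor held in the matrix inflates it.

If mature protein persists, I will try convertase and metalloproteinase inhibitors separately, then a double mutant checked for secretion. I will write "uncleavable" only beside hosts where mature protein is negligible.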